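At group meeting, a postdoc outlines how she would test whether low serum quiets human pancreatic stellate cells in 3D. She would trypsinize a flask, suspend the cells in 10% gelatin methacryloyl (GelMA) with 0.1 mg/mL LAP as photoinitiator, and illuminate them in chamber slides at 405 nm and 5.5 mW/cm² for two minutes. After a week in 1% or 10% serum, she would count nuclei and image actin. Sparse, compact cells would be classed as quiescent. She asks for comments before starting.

The weak point comes before the serum is ever changed. In human pancreatic stellate cells, this dose of LAP and light together shuts down proliferation and causes extensive death. Both serum groups would contain sparse, compact cells, and her stains would let casualties be counted as quiescent.

She should first treat the flask with N-acetylcysteine (NAC), an antioxidant. The stock is 163 mg/mL in water (1 M), neutralized to pH 7 with sodium hydroxide. Adding 50 µL per 10 mL of medium gives 5 mM, which restores growth better than 25 mM does. After two hours at 37 °C, she should wash three times with phosphate-buffered saline, then detach and pellet the cells. They go into complete medium containing 10% GelMA and 0.1 mg/mL LAP at a million cells/mL, and straight under the lamp for the planned 120 seconds. Her culture media need no NAC afterward.

In ordinary medium, more of these cells then survive, and they form networks of star-shaped cells within the week. Protection is partial, so she should add live/dead staining on days 1 and 7. Parallel gels made without pretreatment will show the gain in her hands. She should compare numbers and shapes too, as staying alive does not mean a cell can still grow.

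"Do we actually know why curing hurts them?" a student asks.

"Not for certain," the reviewer says. "It takes LAP and light together, and it happens without any gel, so confinement can't account for it. Radicals made during curing are the best guess, but longer-lived products of illuminated LAP could be doing it. The pretreatment helps whichever it is. Use it for both serum groups, confirm that the cells in 10% serum spread and multiply, and judge quiescence against those."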